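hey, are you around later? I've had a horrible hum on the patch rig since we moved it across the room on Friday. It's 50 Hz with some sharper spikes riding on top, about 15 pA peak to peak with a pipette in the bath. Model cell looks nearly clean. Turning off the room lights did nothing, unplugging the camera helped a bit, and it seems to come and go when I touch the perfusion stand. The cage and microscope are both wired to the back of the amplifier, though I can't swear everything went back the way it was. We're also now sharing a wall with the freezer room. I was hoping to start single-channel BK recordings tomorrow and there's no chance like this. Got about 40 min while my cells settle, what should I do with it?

My bet is the perfusion line carrying mains into the bath, given the clean model cell and touch-sensitive stand. Keep a pipette in the bath and change one thing at a time.

1. Perfusion (10 minutes): lift out both lines. If the hum drops, ground the stand, shorten the tubing and add drip breaks.
2. Grounds (15 minutes): check that the cage, scope, table and manipulators each have one connection to signal ground. Swap in a freshly chlorided bath electrode.
3. Spikes (10 minutes): disconnect the camera's power and data cables, then other power bricks. Suspect the freezers if spikes follow their compressors, and try another circuit.

Use the last five minutes to check noise with a sealed patch. If perfusion still hums tomorrow, record BK in a shallow, static bath with the lines out.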